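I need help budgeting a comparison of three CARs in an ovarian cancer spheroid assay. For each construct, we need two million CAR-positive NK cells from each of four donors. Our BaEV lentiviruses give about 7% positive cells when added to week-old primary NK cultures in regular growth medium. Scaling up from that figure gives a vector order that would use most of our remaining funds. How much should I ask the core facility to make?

Scaling the order from your current yield is customary, but it builds inefficient transduction into the budget, and higher doses repay you less than proportionally. Raising the medium's viscosity to about 3 centipoise (cP) could give four or five times as many CAR-positive cells, more than commercial enhancers offer. Settle that before ordering.

1. Measure capillary flow times at 37°C for 0.1–0.8% methylcellulose of about 56 kDa. Viscosity is approximately 0.69 cP × sample time / water time. Find the 3 cP concentration by interpolating log viscosity.
2. For each 200 µL well, use 200 × that percentage / 3 microlitres of 3% stock. Fit 100,000 cells, vector and medium into the remainder, with 100 U/mL IL-2 and no enhancer.
3. Wash after 24 hours. Include unthickened wells and decreasing vector doses for each donor.
4. On day nine, count viable CAR-positive cells and confirm killing.

For each construct, order eight million divided by the positive cells obtained per microlitre, plus a reserve, assuming equal NK-cell titre. Evidence is limited to small cultures, so verify that yield in your intended vessel.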